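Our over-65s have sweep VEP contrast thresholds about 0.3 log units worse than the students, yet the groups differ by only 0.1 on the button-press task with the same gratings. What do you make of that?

My best bet is that much of the extra 0.2 log units reflects poorer EEG signal-to-noise in the older group. Smaller responses or more muscle activity mean the signal clears the noise at a higher contrast, which particularly inflates thresholds defined by an SNR criterion. Compare neighbouring-bin noise and high-contrast amplitude between groups, then degrade the students' data to the older group's SNR and refit. If that recreates the gap, collect more sweeps and extrapolate to zero amplitude.

If you use a whole-head average reference and responses peak compactly at Oz, also try Oz minus the mean of Oz, O1, O2, POz and Iz, repairing bad channels first. This can cancel more shared noise than signal. The gain may differ with age, so reanalyse both groups and compare SNR, repeatability and the gap.

Next, check whether the timing matched. Ageing tends to cost more sensitivity for rapidly reversing gratings than for static ones, and unlimited viewing helps too. Repeat the button task at the VEP's reversal rate and step duration, using forced choice to limit criterion effects. A behavioural gap that grows towards 0.3 would suggest a real temporal loss.

Blur is the other candidate if viewing distances differed, or if varifocal wearers held their heads differently in the cap. It would mostly affect fine gratings, and trial lenses for the screen distance should remove it.

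Before retesting anyone, put a confidence interval on the group by method interaction, since 0.2 could be sampling error in small groups. If it survives these checks, report both measures, as ageing may affect synchronised cortical responses more than detection.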